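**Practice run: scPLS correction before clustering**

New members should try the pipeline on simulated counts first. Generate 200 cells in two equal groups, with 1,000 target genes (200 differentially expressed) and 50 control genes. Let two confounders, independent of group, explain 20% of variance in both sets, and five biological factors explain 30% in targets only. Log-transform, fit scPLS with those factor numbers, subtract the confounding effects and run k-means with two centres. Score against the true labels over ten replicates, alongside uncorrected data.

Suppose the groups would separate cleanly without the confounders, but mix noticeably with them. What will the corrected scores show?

The method was designed for single-cell expression data in which control genes share unwanted variation with the targets but carry none of the biology. It also relies on the confounding being approximately low-dimensional and additive on the log scale. Your simulation supplies clean controls and the correct number of confounders, and ordinary count sampling should add noise without destroying that structure.

The main question is whether 50 controls are enough. If each confounder explains roughly 10% of a control gene's variance against 80% noise, pooling 50 gives a signal-to-noise ratio of about six. That corresponds to recovering roughly 85% of each confounder's variance, before any help from the targets, which scPLS models jointly. Five or ten controls could give poor estimates, but 50 should be adequate.

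Could subtraction also remove the group difference? That would require substantial alignment between group and confounders. Yours are independent, and chance correlations across 200 cells will be roughly 0.07, implying very little loss. The five biological factors remain after correction, but you have specified that the groups separate cleanly in the absence of confounding, so those factors are no obstacle.

The corrected scores should therefore be clearly higher than the uncorrected ones, in most or all of the ten replicates, and approach the clean separation you would get without confounders. A few cells may remain misassigned because the confounders are estimated imperfectly.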